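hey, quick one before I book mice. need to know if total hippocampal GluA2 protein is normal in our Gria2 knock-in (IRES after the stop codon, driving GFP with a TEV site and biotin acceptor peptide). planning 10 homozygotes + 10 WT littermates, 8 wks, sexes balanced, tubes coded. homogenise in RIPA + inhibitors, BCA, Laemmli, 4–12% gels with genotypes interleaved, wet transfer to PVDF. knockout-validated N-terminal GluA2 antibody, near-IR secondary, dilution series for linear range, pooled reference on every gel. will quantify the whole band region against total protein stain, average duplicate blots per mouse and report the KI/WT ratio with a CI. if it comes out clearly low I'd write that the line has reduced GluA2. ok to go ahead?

The first thing to settle is what protein this allele makes. Because the IRES follows the stop codon, GluA2 should terminate normally, and the GFP with its TEV site and biotin acceptor peptide is translated separately. The receptor therefore carries no tag that would shift its size, alter its transfer or mask its epitope. An N-terminal antibody should recognize it equally in both genotypes, and knockout validation addresses cross-reaction with other AMPA receptor subunits.

The insertion could still change the stability, processing or translation of the transcript by disturbing its 3′ untranslated region. That would be a real effect on GluA2 abundance, which is exactly what the experiment is meant to detect. Altered maturation might also change glycosylation and broaden the band, but quantifying the whole band region captures those forms. The biotin acceptor peptide would matter with streptavidin detection, whereas a directly labeled secondary antibody will ignore it, and GFP contributes negligible near-infrared signal.

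Extraction deserves some thought, since RIPA can leave part of the postsynaptic density undissolved. To create a false difference, however, the knock-in would have to move a substantial share of the receptor into that insoluble fraction. AMPA receptors generally extract well in RIPA, and an unchanged protein sequence gives little reason to expect such a shift. Saturation, uneven loading and differences between gels are covered by the dilution series, total protein stain, interleaving and pooled reference. Averaging duplicates correctly leaves the mouse as the unit of analysis, and ten per genotype should resolve a substantial reduction, with the confidence interval showing what smaller changes remain possible.

None of these risks is strong enough to warrant a change, so it is reasonable to book the mice and go ahead as planned. A ratio clearly below one, with an interval that excludes one, would support writing that homozygotes of this line have reduced total hippocampal GluA2 at eight weeks. Confidence is high that such a result would reflect the animals and not the assay.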